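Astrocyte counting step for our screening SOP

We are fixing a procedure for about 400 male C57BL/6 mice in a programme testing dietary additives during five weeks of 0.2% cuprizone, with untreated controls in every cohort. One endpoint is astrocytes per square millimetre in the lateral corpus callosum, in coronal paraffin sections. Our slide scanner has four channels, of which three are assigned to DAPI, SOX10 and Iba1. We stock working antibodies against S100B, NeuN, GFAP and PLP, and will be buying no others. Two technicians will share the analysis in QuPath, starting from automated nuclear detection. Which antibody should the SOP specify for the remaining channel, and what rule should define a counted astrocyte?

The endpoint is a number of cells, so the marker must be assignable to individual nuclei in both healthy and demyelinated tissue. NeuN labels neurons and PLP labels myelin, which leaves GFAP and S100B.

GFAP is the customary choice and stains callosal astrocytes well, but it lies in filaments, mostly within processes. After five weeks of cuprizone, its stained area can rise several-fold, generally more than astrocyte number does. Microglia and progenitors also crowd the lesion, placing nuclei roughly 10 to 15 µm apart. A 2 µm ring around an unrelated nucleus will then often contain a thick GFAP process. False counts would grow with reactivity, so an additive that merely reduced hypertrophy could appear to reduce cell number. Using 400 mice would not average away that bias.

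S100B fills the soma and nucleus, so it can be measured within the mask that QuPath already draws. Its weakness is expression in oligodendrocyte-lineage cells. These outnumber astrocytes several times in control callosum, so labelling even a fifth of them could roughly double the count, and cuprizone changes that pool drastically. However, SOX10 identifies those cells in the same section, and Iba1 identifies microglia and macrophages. But does every astrocyte in this region express S100B? The existing channels can subtract wrongly labelled cells, but cannot add unlabelled ones. Agreement with a manual S100B count would be no reassurance either, since both would omit the same cells.

Coverage is a matter of experimental measurement and cannot be inferred from the protein's distribution within a cell. In the lateral callosum, S100B may be absent from roughly a third or more of GFAP-positive cells, in healthy and demyelinating tissue alike, despite good coverage at the midline. Support for this is narrow, but the possible loss outweighs easier segmentation. GFAP misassignment can be limited by replacing a simple ring threshold with a requirement for continuity with the cell body.

Specify GFAP. Count a DAPI nucleus when it is SOX10-negative, is not enclosed by an Iba1-positive soma, and has a GFAP-positive cell body or emerging processes. Report GFAP-positive astrocytes per square millimetre. Before fixing the SOP, confirm relative coverage with a small GFAP, S100B and SOX10 co-stain of control and cuprizone tissue, and compare automated with blinded manual GFAP counts, as hypertrophy may still cause false calls.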